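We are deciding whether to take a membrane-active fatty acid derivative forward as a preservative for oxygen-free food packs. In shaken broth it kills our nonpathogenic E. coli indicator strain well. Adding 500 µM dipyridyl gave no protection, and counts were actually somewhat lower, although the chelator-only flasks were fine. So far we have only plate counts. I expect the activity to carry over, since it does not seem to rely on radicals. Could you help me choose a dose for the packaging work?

The lower counts with both agents suggest that dipyridyl is interacting with your preservative. Even when harmless alone, it can raise the radical signal, DNA damage and killing caused by a membrane-active compound. Your counts therefore cannot show that activity will survive oxygen removal.

Base the dose on a direct comparison. Run the same preservative dilution series aerobically and anaerobically, without chelator. Use anaerobic starters and oxygen-purged medium, and confirm that an obligate aerobe cannot grow. In each atmosphere, calculate log10(solvent count / treated count), and measure the radical probe hydroxyphenyl fluorescein by flow cytometry with no-dye controls. Undiminished killing means reactive oxygen is not required. Take the lowest dose meeting your target anaerobically into food testing.

If you also want to cite the chelator result, repeat solvent and preservative with 0, 250 and 500 µM dipyridyl in three independent cultures, measuring counts and fluorescence. It stays inconclusive unless the signal falls in co-treated cells. Dipyridyl protects against some other membrane-active compounds, and nobody knows how often it backfires, so yours needs checking.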